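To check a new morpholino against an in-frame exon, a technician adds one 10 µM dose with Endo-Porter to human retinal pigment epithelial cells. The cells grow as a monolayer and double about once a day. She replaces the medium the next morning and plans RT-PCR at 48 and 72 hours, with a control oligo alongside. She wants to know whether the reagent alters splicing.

Measured skipping depends on how quickly an oligo reaches nuclei, how long it stays and how fast old mRNA is replaced. In mature organoids, slow entry and a lack of division may explain why it can build for weeks. These cells, however, are directly exposed and double daily, roughly halving their oligo each time. Waiting a month would dilute the effect away, so her early harvests are appropriate. She should proceed, calculate 100 × skipped / (skipped + full-length), and compare with the control. If skipping is weak, she should check delivery and titrate as usual.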